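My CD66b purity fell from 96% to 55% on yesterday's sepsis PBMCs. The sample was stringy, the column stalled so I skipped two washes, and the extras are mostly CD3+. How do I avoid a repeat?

Most likely, DNA from dying neutrophils and NETs clogged the column and trapped T cells, which the skipped washes then left behind. Preventing the strings and completing the washes should restore your purity.

- Process the blood promptly, ideally within two hours, and keep it at room temperature until the gradient is finished. Spin washes at about 300 g for 10 minutes and resuspend gently to limit cell damage.
- Before labelling, treat the PBMCs with DNase I at 100 µg/mL for 15 minutes at room temperature. Use medium containing calcium and magnesium without EDTA, which blocks the enzyme.
- Wash into cold, degassed PBS with 0.5% BSA and 2 mM EDTA. Count the cells, scale the reagents accordingly and keep to the kit's incubation time and temperature.
- Pass the cells through a pre-wetted 30 µm filter immediately before loading. If you still see strings, wash out the EDTA and repeat the DNase first.
- Stay well below column capacity, because sepsis PBMCs can be full of granulocytes. If you use Miltenyi columns, an MS holds about 10 million labelled cells and an LS about 100 million, so choose an LS or split the sample.
- Complete all three washes, letting the reservoir empty each time.

If it stalls again, transfer any liquid above the matrix to a tube, take the column off the magnet and plunge out the retained cells. Pool these, repeat the DNase treatment in EDTA-free medium, filter and load a fresh column. A stall with a smooth suspension points instead to air bubbles or overloading.

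Check CD66b, CD3 and viability before committing the cells to an assay, and keep the flow-through until then. Free T cells should clear over a second column, at some cost in yield. Events positive for both markers suggest conjugates, which are better excluded by sorting singlets.

I'd leave yesterday's prep out of functional or bulk molecular analyses, though carefully gated flow data may still be usable.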